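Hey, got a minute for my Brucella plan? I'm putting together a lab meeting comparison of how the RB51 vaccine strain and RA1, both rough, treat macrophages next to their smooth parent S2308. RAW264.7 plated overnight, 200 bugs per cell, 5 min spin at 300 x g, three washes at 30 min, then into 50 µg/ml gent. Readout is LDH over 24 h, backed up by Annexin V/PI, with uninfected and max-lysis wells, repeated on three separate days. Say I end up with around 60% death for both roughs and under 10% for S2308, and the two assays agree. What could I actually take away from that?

LDH and PI both report membrane damage, so their agreement over three days, against uninfected wells, would make me confident the death is real. Gentamicin is the same for all three strains, and 60% against under 10% is well beyond ordinary assay scatter.

The thing I'd weigh is uptake. Rough Brucella enter macrophages much more readily than smooth ones, often by roughly tenfold or more, and your spin won't equalise that. Could S2308 look harmless just because fewer get in? For that to be the whole story, a heavy load of smooth bacteria would have to kill as the roughs do. But smooth Brucella characteristically multiply to large numbers inside macrophages that stay intact. Greater entry may well add to the roughs' effect, but it is itself a consequence of losing the O-antigen, so it belongs to the strain difference you're comparing. You would only need matched intracellular counts to put a number on killing per internalised bacterium.

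Having two roughs also helps, because it argues against a quirk of the vaccine strain, although both are defective in wboA.

So you could tell lab meeting that, at 200 bacteria per cell, RB51 and RA1 each kill most RAW264.7 cells within 24 hours while their smooth parent largely spares them, consistent with O-antigen loss making the infection cytotoxic.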